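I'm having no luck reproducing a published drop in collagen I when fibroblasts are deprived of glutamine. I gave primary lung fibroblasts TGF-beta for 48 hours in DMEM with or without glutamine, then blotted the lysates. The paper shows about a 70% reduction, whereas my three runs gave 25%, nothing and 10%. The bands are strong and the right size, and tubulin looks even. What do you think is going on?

My best bet is that your cells aren't short enough of glutamine, especially if you use ordinary serum. I'd check these in order:

1. Glutamine may be getting in. Ordinary 10% FBS supplies tens of micromolar, plus proline. Wash twice, use dialysed serum at the paper's percentage, and check that the medium has no GlutaMAX or added nonessential amino acids.

2. The lysate may hide the effect. Without ascorbate, procollagen accumulates in the ER, so strong bands can reflect retention. Add fresh ascorbate at 50 µg/mL daily and blot the medium too.

3. The blot may be saturated. Run a twofold dilution series and normalise to total protein, since tubulin saturates easily.

4. Your cells may make enough glutamine themselves. Try another donor at early passage, or inhibit glutamine synthetase with methionine sulfoximine.

Do the dilution series first, since you can use leftover lysate. Then compare ordinary and dialysed serum, with and without glutamine, with ascorbate throughout. Include controls without TGF-beta, because weak induction leaves little to lose. If induction is good and the drop stays small across donors, ask the authors for their exact medium and starvation schedule, as the effect may depend on them.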